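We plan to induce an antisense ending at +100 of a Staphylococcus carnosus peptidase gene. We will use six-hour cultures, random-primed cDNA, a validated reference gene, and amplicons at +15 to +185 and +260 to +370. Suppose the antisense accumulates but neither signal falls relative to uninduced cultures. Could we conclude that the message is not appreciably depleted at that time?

You would be relying on agreement, which misleads when one weakness affects both tests. In flies, RNA interference and somatic CRISPR can both make a dispensable gene look essential, possibly because unrelated artifacts produce similar sickness.

With antisense, downstream amplicons can all miss a loss confined to the binding site, probably caused by cleavage. Reports are mixed, so check where the primers sit. That error requires every amplicon to lie beyond the site, whereas your first starts well inside and ends outside. It needs RNA continuous across most of the site, and cannot amplify the antisense.

So yes, report no appreciable depletion of the message at six hours. That conclusion concerns RNA and leaves translation open.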